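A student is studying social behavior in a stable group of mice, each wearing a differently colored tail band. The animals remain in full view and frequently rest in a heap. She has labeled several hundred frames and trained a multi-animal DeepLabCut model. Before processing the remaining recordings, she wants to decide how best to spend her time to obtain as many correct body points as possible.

**1. Should she label thousands more frames?**

Probably not. Multi-animal mode must assemble detections into individuals and follow them over time. In a heap it omits points and mixes up mice, and a larger training set barely changes that.

**2. What should she do instead?**

She should reuse her annotations in a single-animal project (`multianimal=False`), with one body part per mouse and landmark, such as `violet_neck` and `gold_neck`. Names must follow the bands, skeleton links must stay within mice, and heaps must be well represented. Even small bands can supply identity, and this mode outputs every named point.

**3. How can she tell whether it helped?**

The evidence is thin, so she should hand-label unseen heaps and score both models. The deciding measure is points with the right mouse, landmark and location divided by all hand-labeled points. Dividing by predictions would conceal the omissions. She should also count misplacements, which can increase. If wrong points would cost her more than gaps, multi-animal mode may remain preferable.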